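Seeing blisters all over BeHAPe cells, a human line used for sodium channel recording, a newcomer might write the line off as impossible to seal an electrode onto. But pipetting and fresh medium promote those blisters, probably because of an unintended mutation, and gentler preparation partly relieves them.

What looks like a fixed property of a culture can thus depend on what was just done to it. We ask users of our organoid facility to consider this example.

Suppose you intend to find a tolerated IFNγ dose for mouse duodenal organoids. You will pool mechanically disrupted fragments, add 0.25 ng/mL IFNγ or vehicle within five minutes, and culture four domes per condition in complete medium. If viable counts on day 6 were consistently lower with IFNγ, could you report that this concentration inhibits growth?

Here too, cells are judged directly after shear, which can create a weakness they otherwise would not show. Disruption matches the pipetting, and failure to establish matches the blisters. Your counts would understate tolerance, and would show only that freshly injured fragments are harmed. Healthy vehicle wells do not settle it, since they never experience injury and cytokine together.

For organoids, the known remedy lies in timing. The same 0.25 ng/mL that reduces establishment immediately does not do so after 90 minutes. Please rest all wells equally in cytokine-free medium, for at least 90 minutes or conveniently 24 hours. Treat for four days, refreshing halfway, then return to plain medium, because five days can deplete stem cells. On day 6, report number for survival and area for growth.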